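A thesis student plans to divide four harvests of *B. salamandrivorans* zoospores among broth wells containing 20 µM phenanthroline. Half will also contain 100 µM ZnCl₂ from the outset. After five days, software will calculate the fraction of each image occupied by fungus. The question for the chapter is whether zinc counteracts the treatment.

A hasty verdict of "zinc does nothing" would miss the partial recovery that zinc allows once exposure ends.

To see what is needed, write covered area as starting area plus new growth. With equal seeding, the gap D = area with zinc and chelator − area with chelator alone reflects only differences in growth. While both groups are arrested, D stays near zero, whatever their ability to recover.

The spores therefore need a chance to grow. After imaging on day 5, change all wells identically to plain medium, including solvent-only and zinc-only controls, and check that spores remain. Measure D again on day 9 with the same settings, counting sporangia and excluding precipitate.

D also stays small if both groups recover or neither does, so bracket the dose. Expect unaided recovery at 4 µM, none at 100 µM, and a gap at 20 µM. This pattern comes from one strain, and the bracket checks the student's own.

Test both readings, allowing for harvest and multiple comparisons. If D is clearly positive only on day 9, the chapter should report improved recovery.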